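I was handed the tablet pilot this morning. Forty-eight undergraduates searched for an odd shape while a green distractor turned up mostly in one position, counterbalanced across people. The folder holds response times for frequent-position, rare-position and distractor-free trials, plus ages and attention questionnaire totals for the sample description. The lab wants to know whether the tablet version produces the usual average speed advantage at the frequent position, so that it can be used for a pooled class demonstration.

Seeing questionnaire totals beside these data makes me wonder whether I need to adjust for capture. I would if I were correlating each student's advantage with their total. People who are more distracted have more to suppress, so such a correlation can reflect distractibility. I would also need to see whether the score's reliability depended on a few extreme students.

But the totals only describe the sample, and the demonstration pools everyone. My question concerns a mean difference within people. Variation in capture may make some advantages larger than others, but there is no second measure whose association it could confound. An average effect can also be solid even when individuals cannot be ranked reliably.

So I will do the ordinary analysis. I will apply our usual trial exclusions, take each student's mean correct response time for rare and frequent positions, and run a paired t test. I will report the difference in milliseconds with its confidence interval and check errors for a speed–accuracy trade-off. A clear advantage will support using the tablets.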